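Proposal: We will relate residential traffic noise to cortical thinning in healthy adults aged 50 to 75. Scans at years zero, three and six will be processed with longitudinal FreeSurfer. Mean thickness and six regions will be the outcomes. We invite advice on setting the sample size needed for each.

Review: One outcome pools many locations, while the others stand alone. Pooling is often assumed to buy sensitivity, but it smooths away genuine variation along with error, and a correlation's attenuation depends on their ratio.

The genuine variation here is between residents' thinning rates. Assuming that the mean is exceptionally reliable would lead you to recruit too few, and perhaps to dismiss a real association with traffic.

For healthy adults, the two variances contract by comparable factors, so begin by treating the mean as a median region or slightly better. Then calculate S/(S + E/18) for all seven outcomes. Slope variance, S, should come from similar people scanned at least four times over more than four years. Error variance, E, should come from rescans days to weeks apart, as same-session pairs can share errors. Ranks shift considerably between datasets, so please use several cohorts for both, and size the sample on the less favourable estimates.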